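A clear halo on milk agar seems to identify a Pseudomonas colony that does its share of digesting protein. The halo, however, is mostly the work of one enzyme, and living on milk protein takes another as well. Some mutants make perfect halos while depending on their neighbours for that second enzyme.

Mitochondrial shape can be just as persuasive. When the protein Mff is restored to cells lacking it, mitochondria may divide again while antiviral signalling stays defective, probably because excess phosphorylation steers the protein towards division. In each case, meeting one requirement is mistaken for meeting them all.

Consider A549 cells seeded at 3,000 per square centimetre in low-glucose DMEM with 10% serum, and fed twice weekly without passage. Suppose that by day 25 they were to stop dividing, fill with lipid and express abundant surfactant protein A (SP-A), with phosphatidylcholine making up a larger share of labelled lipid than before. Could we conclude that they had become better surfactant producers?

None of these observations measures how much product leaves the cell. SP-A, like the halo, reveals one component, and the lipid-filled appearance, like mitochondrial shape, may reflect a different activity altogether. Even phosphatidylcholine's share can rise while its synthesis falls, provided that other lipids fall faster. We would be apt to overrate production and adopt the wrong harvest day.

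Such cultures are in fact deteriorating, probably because of crowding. They accumulate sterol esters, lose about two thirds of their respiration and make scarcely any phosphatidylglycerol. Secretion per unit protein is greatest around day 7, although the decline is better established than the exact peak. To test the claim, compare days 7 and 25, each after 48 hours in serum-free medium with 0.5 µCi/mL carbon-14 acetate. Report total incorporation and secreted counts per unit protein, and check viability, because dying cells can release membrane lipid. Expect day 7 to do better, and plan routine harvests for then.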